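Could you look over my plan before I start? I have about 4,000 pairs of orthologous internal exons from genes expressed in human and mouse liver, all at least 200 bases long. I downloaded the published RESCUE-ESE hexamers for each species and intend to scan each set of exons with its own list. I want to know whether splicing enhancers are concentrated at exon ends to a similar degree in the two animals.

Your two lists are the human and mouse ones, and both favour codons for the amino acids that become commoner near exon boundaries. Species-specific lists mislead when one of them runs against those trends. That happens with the zebrafish hexamers, which are mostly C-rich and A-poor and could make ordinary exon ends look depleted. Neither of your lists behaves that way, so scan each species with its own, as planned.

Define the flanks identically in both animals, for example as the outer 50 bases at each end, and call the remainder the core. In each region, divide the number of matches by the number of hexamer windows, which is the length minus five. Compare the 5′ and 3′ flanks with the core separately.

Then compare those enrichments between species, resampling orthologous gene pairs to obtain confidence intervals. You can add synonymous shuffling as a secondary test, but expect it to be conservative, since it discounts any enhancer signal carried by the choice of amino acids.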